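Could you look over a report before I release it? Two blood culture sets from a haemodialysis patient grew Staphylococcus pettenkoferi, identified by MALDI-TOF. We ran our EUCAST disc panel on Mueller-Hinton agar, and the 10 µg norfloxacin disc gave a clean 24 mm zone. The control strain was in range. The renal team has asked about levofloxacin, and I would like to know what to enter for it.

Most people would check that 24 mm clears the 17 mm cutoff and enter "susceptible, increased exposure" (I). However, S. pettenkoferi usually gives about 36 mm, so a resistant isolate can lose over 10 mm and still pass. Your control cannot show whether the cutoff suits this species.

Leave levofloxacin pending and measure its minimum inhibitory concentration (MIC) by broth microdilution. Under EUCAST version 15, report a value above 1 mg/L as resistant, and one above 0.001 up to 1 mg/L as I. If the MIC contradicts the disc, check it with a gradient strip, and let confirmed resistance override the screen. If you cannot obtain an MIC, enter "not determined" with the reason, because the small zone alone does not prove resistance.

For future isolates of this species, do the same below roughly 30 mm, and consider it at any diameter for bloodstream infections. That trigger is unvalidated and the evidence is thin, so check it by plotting your own zones against MICs, using one isolate per patient.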